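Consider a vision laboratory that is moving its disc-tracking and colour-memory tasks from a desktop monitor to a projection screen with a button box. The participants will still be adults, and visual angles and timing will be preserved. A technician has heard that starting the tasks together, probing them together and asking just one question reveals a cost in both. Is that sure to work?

Yes, you can expect both costs across the group, typically 10 to 20 percentage points, though an individual's tracking cost may fall short of significance. By contrast, tracking that is slotted into a memory delay often looks unharmed.

Calibrate each task alone to 70% correct on the new screen. Project the colours and target rings at the same moment, end the motion with both probes visible, and only then indicate which randomly selected question the buttons will answer. Compare accuracy with single-task blocks that look identical, and report the losses as mutual interference without inferring shared storage.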